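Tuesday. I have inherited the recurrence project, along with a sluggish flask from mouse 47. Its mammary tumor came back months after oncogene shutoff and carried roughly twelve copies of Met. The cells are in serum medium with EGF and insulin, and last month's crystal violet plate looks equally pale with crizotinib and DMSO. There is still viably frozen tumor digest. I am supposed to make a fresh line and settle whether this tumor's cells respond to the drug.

A growth assay can only show inhibition of growth that would otherwise have happened. Those pale DMSO wells may mean nothing was dividing, so I cannot call this resistance. Even with twelve copies, Met may need its ligand, HGF. The stroma could have provided that, whereas our serum, EGF and insulin may not do the job.

I will thaw the digest straight into 250 ng/mL HGF and put a small share in the old medium. Rescuing the existing flask is less attractive, because non-amplified cells might already have taken over. I can examine that by qPCR against the tumor.

Then I need four conditions for three days: DMSO, HGF, 500 nM crizotinib, and HGF with crizotinib. A non-amplified line gets the same. This time I will count at the start, calculate log2(final/starting), and pair each drug well with DMSO at the same HGF dose.

If I am right, HGF will lift both growth and phospho-Met, and crizotinib will undo that. The evidence is slim and other groups' experience is mixed, so anyone using these notes should check both media too.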